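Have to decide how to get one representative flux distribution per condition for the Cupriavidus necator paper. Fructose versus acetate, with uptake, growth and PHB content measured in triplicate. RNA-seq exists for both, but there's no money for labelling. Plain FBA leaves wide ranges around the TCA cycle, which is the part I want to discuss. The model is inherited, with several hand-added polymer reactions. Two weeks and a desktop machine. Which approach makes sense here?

I'd use parsimonious FBA constrained by the measured rates, with flux variability analysis to show which TCA conclusions hold up. It runs in seconds in COBRApy, leaving most of the two weeks for checking the model.

The polymer reactions come first. I'll check mass and charge balance, confirm that nothing makes ATP or NADPH with uptake closed, and make sure PHB isn't counted in both biomass and a separate sink. I'll also write them per monomer.

Standard pFBA minimises summed flux, so the arbitrary scale of any equation can change which route wins. I'll minimise total metabolite turnover instead, where that scale cancels. This means splitting reversible reactions and weighting each direction's flux by the sum of its intracellular product coefficients, cofactors included. That doesn't guarantee truer fluxes, so I'll run standard pFBA too and flag any TCA disagreements.

For each substrate, I'll bound uptake, growth and PHB production at the mean plus or minus one standard deviation, all per gram of PHB-free biomass. At steady PHB content, production is growth rate times grams of PHB per gram of residual biomass, divided by 0.086 g per mmol. If content is changing, I need the accumulation rate instead. Then I'll maximise ATP maintenance to account for surplus energy, fix it and minimise total turnover. Infeasibility would send me to the units and carbon balance first.

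Next comes variability analysis with total turnover within 1, 5 and 10% of its minimum, plus a few hundred reruns drawing rates from the measurement errors. I'll report fluxes per carbon taken up and only discuss differences that survive both tests. Fructose should go through Entner-Doudoroff and acetate should use the glyoxylate shunt. Calvin cycle flux deserves a look too, since this organism can refix CO2 heterotrophically.

The RNA-seq is most useful as an independent check. If it clearly contradicts the chosen routes, I'll try expression-weighted pFBA or RIPTiDe, though both also depend on equation scale. If the TCA ranges stay wide, flux sampling with loops removed is the better way to present them, and I'll say that the split is unresolved without labelling.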